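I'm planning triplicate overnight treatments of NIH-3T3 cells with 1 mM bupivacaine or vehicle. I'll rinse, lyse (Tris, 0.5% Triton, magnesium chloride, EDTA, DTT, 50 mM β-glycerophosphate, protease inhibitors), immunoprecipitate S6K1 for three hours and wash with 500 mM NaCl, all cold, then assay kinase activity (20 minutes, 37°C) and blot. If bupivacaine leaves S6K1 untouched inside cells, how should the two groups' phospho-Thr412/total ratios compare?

Let's imagine we get different ratios even though S6K1 was identical in the living cells. The difference would have to arise after lysis, where a vehicle control and a total S6K1 blot might not reveal it.

Our first suspect is a phosphatase. Thr412 is labile, and β-glycerophosphate alone is not complete protection. If bupivacaine increased phosphatase activity, treated samples might lose more phosphate during the three-hour immunoprecipitation or the warm assay. However, we have diluted the cell contents, kept them cold and included 50 mM inhibitor. We then wash in 500 mM salt, which removes most loosely associated proteins before warming. Equal fractional loss would dim both signals without changing the comparison. To mislead us, we need substantial loss that also depends on treatment, and nothing here points to that.

What about bupivacaine itself following the kinase into the assay? It is lipophilic, so some will survive the rinse in cells. But it binds reversibly, and detergent lysis followed by bead washes should put it orders of magnitude below 1 mM, with no obvious way to alter Thr412.

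So we should expect essentially equal phospho-Thr412/total ratios, with treated divided by vehicle close to one. Any overnight cell loss might reduce recovery, but dividing by total S6K1 handles that. A reproducible drop would argue that phosphorylation really changed inside the cells, whether directly or through upstream signalling or stress.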